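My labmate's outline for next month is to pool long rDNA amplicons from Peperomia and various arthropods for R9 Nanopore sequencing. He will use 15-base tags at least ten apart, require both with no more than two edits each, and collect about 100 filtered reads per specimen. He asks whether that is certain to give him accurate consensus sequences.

The plan is sound, and he can expect mean error near 0.2% in the plants. The two-edit limit is the part to protect, because four edits mixes samples and raises that error roughly tenfold. However, 100 reads does not guarantee the best accuracy, which may level off at about 50 reads or at several hundred or more. He should repeatedly subsample a few well-covered specimens at several depths and compare the consensuses with independent references. If error is still dropping at 100, he should keep two edits and sequence more.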